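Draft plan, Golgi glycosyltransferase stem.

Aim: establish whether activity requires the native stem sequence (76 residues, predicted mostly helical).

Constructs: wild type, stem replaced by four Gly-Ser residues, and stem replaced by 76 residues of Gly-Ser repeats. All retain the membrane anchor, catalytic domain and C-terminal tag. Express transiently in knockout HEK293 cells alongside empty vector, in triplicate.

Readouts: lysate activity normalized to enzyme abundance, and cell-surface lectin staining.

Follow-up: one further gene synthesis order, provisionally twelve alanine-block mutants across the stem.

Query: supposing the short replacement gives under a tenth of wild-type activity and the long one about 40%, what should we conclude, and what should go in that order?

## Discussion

What does the short replacement tell me? It changes both sequence and length, so its failure cannot separate them. The long replacement is more informative. It removes the whole native stem sequence and still keeps 40% of activity. Restoring length alone gives more than a fourfold rescue.

Could that be an artefact? The knockout and empty vector account for endogenous activity. Normalization handles expression differences, though it does not show that all the enzyme is folded or in the Golgi. Lectin staining would support function in cells, but it can saturate. I would not read equal staining as equal activity.

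Does the missing 60% point to a sequence motif? It might, but I see a simpler explanation. Gly-Ser repeats form a flexible coil. A helix of 76 residues could span about 11 nm, while the coil would typically span only a few. Matching residue count therefore does not match reach or stiffness. The serines might also acquire sugars in the secretory pathway. Either change could lower activity without the loss of any motif.

Would twelve alanine blocks resolve this? I doubt it. Alanine favours helices, and each block preserves length. If the stem is mainly a stiff spacer, most or all would resemble wild type. The last order would be spent without testing the leading explanation.

I would conclude, with good confidence, that the native sequence is not essential for activity. The stem probably acts mainly as a spacer. I am less sure why the rescue is partial.

So I would replace the alanine scan with a series varying length and stiffness. Order Gly-Ser stems of about 20, 40, 60 and 110 residues, plus two unrelated helical designs at 20, 40, 60 and 76 each. Full rescue by an unrelated helix would show that shape suffices. A shared plateau near 40% would leave a sequence contribution plausible.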